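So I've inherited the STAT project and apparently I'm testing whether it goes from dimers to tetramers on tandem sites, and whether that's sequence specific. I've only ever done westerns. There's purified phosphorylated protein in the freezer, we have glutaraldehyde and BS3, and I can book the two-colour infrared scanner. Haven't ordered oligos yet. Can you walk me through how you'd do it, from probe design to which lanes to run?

I'd use a native gel shift assay (EMSA), where a tetramer retards labelled DNA more than a dimer. You shouldn't need either crosslinker initially.

Base your probes on a known tandem element for your STAT, or two GAS sites about 18 to 21 bp apart, centre to centre. STAT6 prefers a site one base longer than the others. Make these duplexes, all about 50 to 60 bp and equal in length:

- Keep both sites intact in the test probe.
- Mutate each site separately to mark the dimer position.
- Mutate both to test specificity.
- Move one site 5 bp further away to test spacing dependence.

Order one strand of each with 5′ IRDye 700, using IRDye 800 for the double mutant, plus unlabelled intact and double-mutant competitors. Anneal with a slight excess of complement by cooling slowly from 95 °C.

For 20 µL reactions, use 1 nM probe in 20 mM HEPES pH 7.9, 75 mM KCl, 1 mM DTT, 5% glycerol, 0.1 mg/mL BSA and 50 ng poly(dI-dC). Incubate for 30 minutes at room temperature. Use a pre-run 4 to 5% polyacrylamide gel in 0.25× TBE, cold, at 100 V for 60 to 90 minutes. Load with Orange G, since bromophenol blue fluoresces, and skip SDS and heating for this gel.

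I'd run these lanes:

- Titrate each probe with 0, 1, 3, 10, 30 and 100 nM dimer.
- At a dose giving the upper band, compare no competitor with 10-fold and 100-fold excesses of each competitor, added before protein.
- Mix intact and double-mutant probes in one lane and scan both channels.

Look for a slower band that needs both sites and is competed only by intact DNA. Two independent dimers also give that band, so tetramerisation needs evidence of cooperativity: more double occupancy than the single-site probes predict, weakened by altered spacing or, ideally, an N-domain mutation.

If the complexes are hard to size, try fixing with about 0.025% fresh glutaraldehyde for 20 minutes and running them unheated on a cold 4 to 12% SDS gel. Use 1 to 2 µg STAT and 100 ng probe, without BSA. Short duplexes can stay with mildly fixed protein in SDS, so scanning and then staining can show each oligomer's size and whether it carries DNA. This works for p53 but may not for STAT, so first compare fixed, unfixed, probe-only and protein-only lanes.

If nothing shifts, check phosphorylation by western. If complexes smear on the native gel, try 0.5 mM BS3 for 20 minutes, quenched with Tris, alongside unfixed samples.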